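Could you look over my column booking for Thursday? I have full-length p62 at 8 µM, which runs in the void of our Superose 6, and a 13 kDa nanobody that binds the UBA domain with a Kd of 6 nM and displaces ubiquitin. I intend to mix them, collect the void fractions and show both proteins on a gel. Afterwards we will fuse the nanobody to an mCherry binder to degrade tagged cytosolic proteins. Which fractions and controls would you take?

Collect the whole run, and plan for p62 to elute substantially later. A UBA nanobody can break up p62 oligomers even though the PB1 domain that builds them is intact. Lost assembly then far outweighs the added 13 kDa, and your void fractions could be nearly empty despite excellent binding. This rests on one nanobody and the mechanism is unknown, so test yours as follows.

1. Run wild-type p62 alone and the oligomerization-defective K7A/D69A mutant alone. They mark the ends of the likely shift. Globular standards mislead because p62 has long disordered regions.
2. Keep p62 at 8 µM and add 2, 4, 8 and 16 µM nanobody. The last leaves about 8 µM free, far above the Kd. Run the nanobody alone too.
3. Collect continuously from the void through the free nanobody. Load gels first with the fractions at the mutant's position and slightly earlier, where a disassembled complex should appear.
4. Check that p62 missing from the void returns later at full length. Poor recovery suggests precipitation, and shorter bands suggest proteolysis. Matching the mutant does not prove that the protein is monomeric.
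5. Count large particles by negative-stain electron microscopy. Also count p62 puncta in nanobody-expressing cells with and without bafilomycin A1. A drop that survives lysosomal blockade argues against faster clearance, although ubiquitin competition could contribute.

The answer matters for your degrader. Capture needs many LC3-interacting motifs close together, and if p62 cannot cluster itself, the cargo must do the clustering. Compare soluble, oligomeric and mitochondrial mCherry-GFP reporters, scoring red-only puncta and protein loss. Include p62 fused directly to the mCherry binder as a positive control, and verify dependence on p62 and ATG5. A disruptive nanobody may clear only densely assembled cargo, so for soluble proteins, look for one that leaves the oligomers intact.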